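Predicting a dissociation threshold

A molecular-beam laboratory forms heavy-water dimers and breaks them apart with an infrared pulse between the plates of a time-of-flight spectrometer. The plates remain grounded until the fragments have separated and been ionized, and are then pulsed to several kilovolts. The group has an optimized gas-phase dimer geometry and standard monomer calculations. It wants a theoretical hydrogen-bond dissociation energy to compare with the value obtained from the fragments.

When a bond breaks in a strong applied field, both the dimer and its monomers must be calculated in that field. Otherwise, the stabilization of the separate molecules is counted as binding. Here the plates are grounded during dissociation, and the later pulse only collects ions. The ordinary field-free calculation is therefore the right one.

1. Optimize the lowest-energy dimer and the monomer at one level, such as CCSD/aug-cc-pVTZ. Existing results can be reused if their settings match. Ordinary and heavy water share the same electronic surface within the Born–Oppenheimer approximation.

2. Compute harmonic frequencies with deuterium masses. Confirm that all vibrational frequencies are real, so that both geometries are minima.

3. Calculate CCSD(T) energies with augmented triple- and quadruple-zeta basis sets. Extrapolate each correlation energy as (64E₄ − 27E₃)/37 and add a well-converged Hartree–Fock energy. A counterpoise calculation helps reveal any remaining basis-set superposition error.

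4. Find the well depth from Dₑ = 2E_monomer − E_dimer. A positive value means that the pair is bound.

5. Include zero-point energy through D₀ = Dₑ + 2ZPE_monomer − ZPE_dimer. In wavenumber units, each harmonic ZPE is half the sum of the vibrational wavenumbers. This is the most important correction, because pairing creates intermolecular vibrations that put the dissociation threshold well below the well depth. Those motions are floppy, so use anharmonic zero-point energies if close agreement is needed.

6. Compare D₀ with the experimental energy balance. Add the dimer's initial internal energy to the photon energy, then subtract the fragments' internal energies and their relative translational energy.

Report D₀ as the dissociation energy of the isolated heavy-water dimer, with uncertainties for the basis set and the vibrational treatment. The extraction voltage enters the calibration of the spectrometer, and the electronic calculations need no adjustment for it.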